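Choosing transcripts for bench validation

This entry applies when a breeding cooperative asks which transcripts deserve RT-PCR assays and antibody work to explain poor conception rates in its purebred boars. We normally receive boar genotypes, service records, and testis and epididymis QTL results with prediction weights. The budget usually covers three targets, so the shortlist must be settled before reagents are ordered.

1. Establish inheritance before ranking targets. Run kinship-adjusted mixed models coding reference homozygotes, heterozygotes and alternate homozygotes as 0/1/2, 1/0/0 and 0/0/1. An additive scan alone can leave a recessive locus off the shortlist entirely.
2. Retain the recessive test with the lower P value at each variant. Flip 1/0/0 effect signs to keep alleles aligned.
3. Where recessive peaks are stronger, supply the complete recessive statistics to S-PrediXcan and coloc.abf, leaving the dosage weights unchanged. This step matters most. It works because RNA can respond to one allele copy even when conception suffers only with two. Use additive statistics where they fit better.
4. Test genes and intron clusters, with separate Bonferroni corrections, because faulty splicing need not change total expression.
5. Demand PP.H4 above 0.8 and inspect an off-peak QQ plot. Selecting codings inflates significance, and the approach has had little validation.
6. Before ordering, confirm that conditioning on the best colocalized variant removes the peak. Treat several genes sharing that signal as unresolved alternatives, since the statistics may not separate them.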